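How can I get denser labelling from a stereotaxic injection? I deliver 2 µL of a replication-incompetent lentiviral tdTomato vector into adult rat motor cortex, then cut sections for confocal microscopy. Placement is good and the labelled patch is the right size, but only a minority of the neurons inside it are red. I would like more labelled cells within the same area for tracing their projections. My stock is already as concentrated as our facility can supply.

The telling detail is that the cortex is adult. Its neurons sit in a hyaluronan-rich mesh with openings that can be smaller than a lentiviral particle, so even cells near the needle may be shielded. A larger injection would leave that barrier standing and could enlarge your patch.

With the appropriate animal approval, co-inject 4 U of freshly dissolved bovine testicular hyaluronidase with the vector, keeping the total at 2 µL. Expect a moderate gain, perhaps from a third of local neurons to half, without wider spread. Stay at that dose, since 20 U offers little more and 40 U is toxic.

The supporting evidence is limited, so include injections of the same vector dose without enzyme. Count tdTomato-positive cells as a share of NeuN-positive cells in matched regions, and inspect the tissue for damage. Hyaluronan influences neurite growth, and preservation of fine morphology is untested, so compare the labelled axons too. Once you settle on a protocol, use it in every experimental group. Skip the enzyme if your question requires intact perineuronal nets.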